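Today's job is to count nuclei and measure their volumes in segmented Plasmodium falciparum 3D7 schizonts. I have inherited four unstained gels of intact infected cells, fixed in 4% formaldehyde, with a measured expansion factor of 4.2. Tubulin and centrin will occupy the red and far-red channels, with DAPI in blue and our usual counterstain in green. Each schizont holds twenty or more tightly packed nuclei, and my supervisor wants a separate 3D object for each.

Thresholding DAPI alone is likely to fuse neighbours. A rim around each nucleus would give me something to subtract, and DyLight 488 NHS ester provides one when diluted in 3% BSA/PBS. It also traces the host and parasite membranes. Omitting BSA to spare the reactive dye would highlight rhoptries and centriolar plaques instead, even in a blocked gel.

So my secondary antibody and DAPI mix will contain both 3% BSA and 10 µg/mL ester. I'll rock the gels in it for 2.5 hours at room temperature under foil, wash three times for 10 minutes in PBS-Tween and re-expand in water. From Airyscan stacks with 0.25 µm steps, I'll calculate DAPI minus NHS, build surfaces by automatic threshold and look for merges and splits. Dividing by 4.2³, about 74, corrects the volumes for expansion, although they still describe stained DNA.

The improvement has not been quantified, so one gel gets divided between the two diluents first. I want to see nuclear rims with BSA, and nuclear interiors that survive subtraction. The diluent goes in every filename.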